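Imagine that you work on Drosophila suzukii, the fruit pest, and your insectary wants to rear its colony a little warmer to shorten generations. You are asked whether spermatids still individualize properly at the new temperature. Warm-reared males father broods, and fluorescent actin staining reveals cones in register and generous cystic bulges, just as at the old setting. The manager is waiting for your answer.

Think of the testis as a collection of separate batches. Some can fail while others fill the seminal vesicle, and a failed batch may still display a handsome procession of cones. Losing about half the cysts can escape every check you have made. We have only sparse evidence for this, and cannot assume how it carries over to warm-reared suzukii, so you must see the membranes yourself.

That means transmission electron microscopy of cross-sectioned testes from several young, age-matched males at each temperature. Use the cooler group to confirm the normal spermatid count and your signs of maturity, namely central position and well-differentiated mitochondrial derivatives. That group also tells you how often an unfinished cyst passes for mature.

Judge every mature cyst twice. It fails enclosure if several axonemes share cytoplasm. It fails clearance if substantial cytoplasm remains, even within individually wrapped cells. Express each result as a fraction per male, and declare the process normal only if both fall within a previously agreed distance of controls. If the manager needs an answer sooner, say that the males are fertile and individualization remains unverified.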